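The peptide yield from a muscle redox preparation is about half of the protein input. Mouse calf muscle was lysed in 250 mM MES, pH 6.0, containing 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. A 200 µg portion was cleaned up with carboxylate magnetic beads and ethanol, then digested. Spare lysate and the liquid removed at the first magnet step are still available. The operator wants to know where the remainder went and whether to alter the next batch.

A yield near half can be normal for this preparation, SP3, and does not show that binding failed. Capture from this buffer is usually around 90% or higher, with further material lost during washing, digestion and elution. Do not raise the pH.

It is easy to blame acidity, repulsion between SDS-coated protein and negative beads, or protein staying soluble in ethanol. Those arguments can overstate binding loss severalfold. Even albumin binds well here, probably because ethanol aggregates it once it is unfolded.

1. Measure binding directly. Calculate the unbound fraction as supernatant concentration × supernatant volume ÷ input mass. This dilute liquid contains detergent and ethanol, so use a gel or standards in an identical matrix.
2. Accept binding if the loss is no more than about 10–20%. If it is far higher, check a protein-free blank for background, then repeat the preparation as follows.
3. Confirm that DNA is thoroughly sheared, since it interferes with capture. Lysates need 30 minutes at 55 °C with 100 mM N-ethylmaleimide, which is omitted from total-thiol controls and has little effect on yield.
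4. Verify the bead dose. Mix 40 µl of a 50 µg/µl suspension with 200 µg of protein in 200 µl for five minutes.
5. Verify the solvent. Adding 400 µl of absolute ethanol gives about 63%. Allow five minutes of shaking and two of magnetic separation, and retain the supernatant.
6. Perform two 80% ethanol washes.
7. Digest on the beads in 50 mM HEPES, pH 7.7, with both trypsin and Lys-C, each at 1:100 by mass. Pool two elutions and assay the peptides.

Support for these expectations is limited to albumin and mammalian cell and muscle lysates, and it does not show that acidity improves binding. For lower pH, very dilute samples or unusual proteins, run a pilot and apply step 1.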